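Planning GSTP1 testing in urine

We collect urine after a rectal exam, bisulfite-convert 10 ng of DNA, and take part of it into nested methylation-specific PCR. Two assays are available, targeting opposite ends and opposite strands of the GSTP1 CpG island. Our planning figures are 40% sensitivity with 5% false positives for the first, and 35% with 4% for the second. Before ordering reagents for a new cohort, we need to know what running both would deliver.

1. Begin by treating the assays as independent: U = a + b − ab, here 0.40 + 0.35 − 0.14 = 0.61. Sharing an island does not make them duplicates. Fragmentation separates the regions and conversion separates the strands, so each samples its own few tumor templates, even after a rectal exam.

2. Discount modestly, because both depend on tumor shedding. With M as the higher rate, use M + 0.7(U − M). Expect about 55% sensitivity, well above the 40% that redundancy would imply.

3. Repeat for controls, since false positives also accumulate. Expect about 8%.

4. Run both on every specimen, and call the island positive if either amplifies. Keep the stronger signal and score GSTP1 once, so it does not get double weight.

5. Pilot with patient urine, because the 0.7 rests on thin evidence and cell line DNA lacks urinary fragmentation. From the observed combined rate C, calculate your own factor as (C − M)/(U − M), bootstrapping patients for an interval.

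6. Retain the second assay if its extra cases justify its false positives, and recheck the panel threshold, since specificity may have fallen.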